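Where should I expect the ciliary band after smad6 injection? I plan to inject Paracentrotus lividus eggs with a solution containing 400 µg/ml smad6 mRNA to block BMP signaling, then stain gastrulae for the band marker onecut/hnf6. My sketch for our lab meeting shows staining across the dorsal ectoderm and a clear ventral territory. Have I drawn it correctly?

The usual approach is to copy the BMP knockdown pattern, but that overlooks what your dose does ventrally. In P. lividus, smad6 mRNA above about 220 µg/ml also suppresses Nodal target genes. Nodal keeps the band out of the ventral ectoderm, so at 400 µg/ml onecut/hnf6 spreads throughout the ectoderm, as in Nodal knockdown. Your sketch fits effective doses below about 180 µg/ml. The outcome between those figures is unsettled.

To block BMP alone, try 150 µg/ml and run in situ hybridization on injected embryos and uninjected siblings. Stain for the ventral Nodal target chordin soon after swimming blastula, the dorsal marker msx at mesenchyme blastula or later, and onecut/hnf6 at gastrula. Chordin decides selectivity, because blocking either pathway removes msx.

Normal chordin with no msx justifies your sketch. If chordin falls, dilute further or use a morpholino against the BMP receptor Alk3/6. If both are normal, check the mRNA or raise the dose, then restain. If you stay at 400 µg/ml, shade the whole ectoderm.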